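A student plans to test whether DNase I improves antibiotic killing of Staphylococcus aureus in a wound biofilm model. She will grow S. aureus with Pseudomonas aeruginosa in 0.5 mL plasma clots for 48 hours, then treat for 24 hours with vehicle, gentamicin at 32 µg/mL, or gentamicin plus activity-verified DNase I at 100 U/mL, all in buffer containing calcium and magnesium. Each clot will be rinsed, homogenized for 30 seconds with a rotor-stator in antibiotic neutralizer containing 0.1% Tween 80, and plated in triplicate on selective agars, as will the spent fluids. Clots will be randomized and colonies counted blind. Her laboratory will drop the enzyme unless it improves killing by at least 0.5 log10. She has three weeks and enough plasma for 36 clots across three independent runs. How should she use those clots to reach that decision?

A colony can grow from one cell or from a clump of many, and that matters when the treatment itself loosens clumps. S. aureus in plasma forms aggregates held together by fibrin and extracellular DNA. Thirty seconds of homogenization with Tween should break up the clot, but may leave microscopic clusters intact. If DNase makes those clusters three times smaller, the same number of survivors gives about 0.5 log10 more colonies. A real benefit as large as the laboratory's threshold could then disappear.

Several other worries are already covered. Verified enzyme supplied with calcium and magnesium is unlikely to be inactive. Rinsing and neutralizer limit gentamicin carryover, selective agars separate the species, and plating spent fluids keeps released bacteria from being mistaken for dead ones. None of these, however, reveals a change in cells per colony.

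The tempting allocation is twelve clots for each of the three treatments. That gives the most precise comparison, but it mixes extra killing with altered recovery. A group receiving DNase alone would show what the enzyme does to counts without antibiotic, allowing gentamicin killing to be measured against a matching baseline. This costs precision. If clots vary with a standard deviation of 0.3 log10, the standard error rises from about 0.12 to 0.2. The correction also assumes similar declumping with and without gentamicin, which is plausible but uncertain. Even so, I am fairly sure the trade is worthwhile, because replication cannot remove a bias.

Can she avoid resting the decision on that assumption? If gentamicin survivors sit mainly in the largest aggregates, DNase could inflate their counts more than it inflates untreated counts, and subtraction would still hide killing. Looking at the suspensions she plates costs no extra clots.

She should add DNase alone as a fourth group and use three clots per group in each of three runs. After neutralization, she splits each homogenate and spent fluid, plating half directly and half after a brief DNase digestion and mild sonication. Those conditions should bring counts to a plateau without reducing the viability of an already dispersed culture. Microscopy should then confirm similar particle sizes in all four groups.

Using the dispersed S. aureus totals from clot and fluid, she compares the log drop from DNase alone to the combination with the drop from vehicle to gentamicin. An improvement of at least 0.5 log10 keeps the enzyme. She should drop it only if the improvement clearly falls short once clumping matches, and otherwise report the question as unresolved.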